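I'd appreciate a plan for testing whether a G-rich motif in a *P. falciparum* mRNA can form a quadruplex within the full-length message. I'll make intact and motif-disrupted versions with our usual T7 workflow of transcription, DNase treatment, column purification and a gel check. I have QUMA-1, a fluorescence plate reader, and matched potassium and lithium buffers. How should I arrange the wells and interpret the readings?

QUMA-1 fluorescence can be assigned to RNA only when DNA is excluded as its source. This matters in fixed *P. falciparum*, where much of the staining looks nuclear and is DNase-sensitive, so that parallel DNase, RNase and buffer-only slides are needed. Your wells will contain purified transcripts, and your workflow already removes the template DNA. You can use the ordinary folding comparison.

1. Make both transcripts as planned. Check on your gel that both are full length, and measure their concentrations so that unequal loading cannot pass for a difference in folding.
2. Set up four conditions at the same RNA concentration: intact in potassium, intact in lithium, disrupted in potassium and disrupted in lithium. Potassium supports quadruplex folding much better than lithium does.
3. Take all four through the same folding procedure, using RNase-free reagents.
4. Add the same amount of QUMA-1 to each, and include dye without RNA in each buffer.
5. Read replicate wells at identical settings and subtract the matching dye-only value.
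6. Look for much brighter fluorescence from the intact transcript in potassium than from the other three conditions.

Both comparisons matter. The disrupted version shows whether the signal needs your motif, since a long RNA may offer other places for dye to bind. Lithium shows whether the signal needs the ion that favours a quadruplex. Brightness that persists after disruption cannot be credited to that motif, and equal brightness in the two salts does not give the expected evidence of folding.

A positive result will show that the RNA can fold under your conditions. It will not show that it is folded inside parasites.

Go ahead without extra nuclease-treated wells. If the strong signal needs both the motif and potassium, report that the motif can form an RNA quadruplex in the full-length transcript in vitro.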